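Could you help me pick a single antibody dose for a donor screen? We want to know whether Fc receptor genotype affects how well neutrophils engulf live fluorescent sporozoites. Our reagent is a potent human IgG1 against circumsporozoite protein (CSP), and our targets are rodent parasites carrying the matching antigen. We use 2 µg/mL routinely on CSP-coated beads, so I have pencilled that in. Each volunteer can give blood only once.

Run a live-parasite pilot before booking donors, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL plus a no-antibody control. Beads can greatly understate potency: an antibody that fades on them below 100 ng/mL may drive strong sporozoite uptake at a few ng/mL. Your 2 µg/mL could therefore hide donor differences on a plateau and damage parasites directly. Screen at a dose giving about half-maximal uptake, keeping the pilot's volume, parasite count and parasite source. Evidence for this range is limited, so shift it if the pilot misses the slope.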